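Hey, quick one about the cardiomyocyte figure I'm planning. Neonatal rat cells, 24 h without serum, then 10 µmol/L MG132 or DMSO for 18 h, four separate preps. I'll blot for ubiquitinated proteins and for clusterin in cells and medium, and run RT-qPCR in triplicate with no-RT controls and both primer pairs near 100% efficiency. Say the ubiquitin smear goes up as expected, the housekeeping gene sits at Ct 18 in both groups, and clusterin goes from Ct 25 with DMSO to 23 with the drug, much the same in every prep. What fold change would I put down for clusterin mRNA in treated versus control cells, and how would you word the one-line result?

At near 100% efficiency, each PCR cycle doubles the product, so crossing the threshold one cycle earlier means twice as much starting template. Your ΔCt for clusterin against the housekeeping gene is 25 − 18 = 7 with DMSO and 23 − 18 = 5 with MG132. That gives a ΔΔCt of −2 and a fold change of 2² = 4. The steady housekeeping Ct supports the normalisation, and clean no-RT controls will rule out a meaningful genomic DNA contribution.

Eighteen hours of MG132 can also induce autophagy, so you might wonder whether that contributes to the rise. It would matter if you were claiming a particular pathway, but you're reporting treated versus control, and the fold change is the same whichever route produces it. Autophagy here is also largely a downstream response to proteasome inhibition, which your ubiquitin smear supports. It doesn't call for changing this figure.

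Average the technical triplicates within each prep, run a paired test on the ΔCt values with n = 4, and show the four individual fold changes with their geometric mean.

Put down about fourfold, and word it like this: "MG132 (10 µmol/L, 18 h) increased clusterin mRNA approximately fourfold relative to DMSO in serum-starved neonatal rat cardiomyocytes (n = 4 independent preparations)."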